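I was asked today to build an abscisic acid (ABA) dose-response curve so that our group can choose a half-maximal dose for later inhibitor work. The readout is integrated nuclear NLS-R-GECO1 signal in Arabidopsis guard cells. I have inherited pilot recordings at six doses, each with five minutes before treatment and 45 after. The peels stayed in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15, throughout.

Normally I would normalize, integrate and fit, but that assumes these nuclei were resting before treatment. The 20 µM CaCl₂ can keep them fluctuating despite the high potassium. Low doses could get credit for buffer-driven activity, while elevated baselines would compress real responses. Our chosen dose would inherit both errors, and I cannot reliably untangle two irregular signals.

I therefore need new recordings. After three hours of illuminated opening in the complete mixture, each peel will go into the same mixture minus CaCl₂. I will take 30 baseline frames over five minutes and deliver every dose in that solution, since bringing calcium back would be another stimulus. After 45 minutes, I will check the sensor with 100 mM CaCl₂ for five minutes.

Then I can integrate (F − F₀)/F₀, using the baseline average as F₀, and fit area against dose.

Support for this approach is narrow, so my first job is full-duration vehicle runs in both mixtures. I want flat traces without calcium, plus confirmation that brief withdrawal leaves ABA responses intact.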